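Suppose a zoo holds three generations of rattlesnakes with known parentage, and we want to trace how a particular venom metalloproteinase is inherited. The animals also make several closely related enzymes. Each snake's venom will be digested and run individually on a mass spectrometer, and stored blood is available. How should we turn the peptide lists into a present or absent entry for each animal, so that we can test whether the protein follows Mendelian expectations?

A quick tally of two unique peptides per snake could turn noncarriers into carriers and distort the segregation ratios. A better rule follows from how the data behave.

1. Digestion breaks all family members into peptides, many of them shared. Shared stretches cannot identify the target, and stretches never detected in any snake cannot distinguish animals. Remove both, leaving L scorable residues.

2. A venom rich in the target gives peptides across nearly all of these. If a snake's peptides cover d of them, its coverage is C = d/L, which approaches 1 in clear positives.

3. Lacking the gene does not guarantee C = 0. There is at least one venom metalloproteinase for which noncarriers reach a little under half within the metalloproteinase domain. Thus two peptides cannot prove presence, and absence cannot require none.

4. Those same peptides have far higher counts in clear positives. Define A as the summed spectral counts over one fixed set of the target's unique peptides. Examine both A and C, although C has not been shown to improve on A alone. Plotting them together will show whether it changes any call here.

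5. Since the baseline need not be zero, measure it. Inject a strong positive, the usual washes, and venom from a DNA-confirmed noncarrier that has the related enzymes. Search every run identically with match-between-runs off.

6. Poor loading also lowers A and C. Calculate both for an abundant relative expected in every snake, and rerun samples where it is weak.

7. High C with A well above the noncarrier now indicates presence. Patchy C with trace A indicates probable absence, which very low expression can mimic.

8. This reasoning requires separate runs. In a mixed tandem mass tag batch, noncarriers can show almost all the detected peptides, so calls need intensities relative to negatives in that batch, plus independent confirmation.

For this pedigree, we keep the runs separate, sequence representative and borderline animals, and then test segregation on the checked calls.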